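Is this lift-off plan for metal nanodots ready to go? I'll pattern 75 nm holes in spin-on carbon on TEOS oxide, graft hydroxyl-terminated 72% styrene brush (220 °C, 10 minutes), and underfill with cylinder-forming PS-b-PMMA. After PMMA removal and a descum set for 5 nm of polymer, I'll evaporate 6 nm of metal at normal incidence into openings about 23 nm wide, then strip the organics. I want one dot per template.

Best answer: Most people would ask whether the metal will pinch off the openings, but 6 nm arriving head-on is too little to close a 23 nm mouth.

What makes me hesitate is that your walls and floor are chemically different, and you're relying on a shared coating to control both. Such a coating can reverse one surface's preference and leave the other's intact. If the bottom still attracts the block you intend to wash out, it gets a private layer of that block, roofed over by the other ends of the same chains.

With this recipe, carbon turns PS-wetting but TEOS can remain PMMA-wetting. Thinner brush coverage on oxide is a reasonable guess at the reason, and no more. Your metal would land on polymer well above the substrate and probably leave with it during stripping. You'd see missing dots and suspect poor adhesion.

So it isn't ready. Expect each cylinder to end on a PS plug tens of nanometers thick, above the PMMA lining the floor. Before evaporating anything, remove the PMMA from a spare piece and measure the remaining depth by cross-sectional TEM, because a top view won't reveal it. Set a directional oxygen etch to that depth divided by the rate inside the holes, plus overetch. Then section an etched piece to confirm that the oxide is exposed and the mask is still tall enough for lift-off.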